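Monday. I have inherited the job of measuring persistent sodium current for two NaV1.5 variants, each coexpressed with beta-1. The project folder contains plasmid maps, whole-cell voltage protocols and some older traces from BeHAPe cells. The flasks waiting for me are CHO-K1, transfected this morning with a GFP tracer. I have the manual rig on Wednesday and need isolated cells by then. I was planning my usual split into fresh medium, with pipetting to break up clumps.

Do I need anything special? I would if I were patching BeHAPe cells, since fresh medium and shear make them bleb and seal poorly. Then I would need medium conditioned for over a week, Versene the day before, a 10 µm mesh and a 30-minute bath limit. But only the old traces came from that line. My flasks are CHO-K1, which routinely seal well after an ordinary split. Tomorrow I will detach them, triturate in fresh medium and plate sparsely, and on Wednesday I will patch isolated green cells.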